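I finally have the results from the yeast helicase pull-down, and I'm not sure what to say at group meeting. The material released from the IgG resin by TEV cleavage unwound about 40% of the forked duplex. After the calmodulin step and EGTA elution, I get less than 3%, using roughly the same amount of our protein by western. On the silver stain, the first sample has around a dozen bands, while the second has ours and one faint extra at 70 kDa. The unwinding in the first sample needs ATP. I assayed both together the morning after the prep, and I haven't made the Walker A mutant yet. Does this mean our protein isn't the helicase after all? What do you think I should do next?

Not necessarily. A contaminating helicase is my leading suspect, but you could also have lost a partner or inhibited the enzyme. At group meeting, say that ATP-dependent unwinding is present after IgG but cannot yet be assigned to your protein.

- Start the Walker A mutant now, keeping an untagged wild-type copy if essential. Compare wild-type, mutant and untagged TEV eluates. Unchanged unwinding with the mutant indicates another helicase, while loss implicates yours.
- Meanwhile, add EGTA elution buffer to the active sample. If it inhibits, buffer-exchange your final eluate and retest with magnesium in excess.
- Assay calmodulin flow-through and final eluate separately and together. More than additive activity suggests a lost partner.
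- If those don't explain it, your protein might not survive elution. Assay freshly washed calmodulin beads, keeping calcium present, alongside eluate at matched protein amounts. Activity only on beads suggests loss during elution.

Mass spectrometry of the TEV eluate should identify candidates. The 70 kDa band is probably Hsp70.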